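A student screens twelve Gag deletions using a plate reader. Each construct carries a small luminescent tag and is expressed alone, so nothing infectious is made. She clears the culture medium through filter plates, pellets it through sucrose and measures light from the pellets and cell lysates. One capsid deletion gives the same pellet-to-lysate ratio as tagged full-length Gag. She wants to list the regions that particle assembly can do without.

Question 1. Does this region belong on her list?

Not yet. Luminescence, like a strong gel band, measures sedimented protein, which an assembly-defective mutant can release plentifully without making particles.

Question 2. What would decide it?

She should compare mutant and full-length producer cells by thin-section electron microscopy, seeking spherical buds and free shells approximately 100 nm across. Evidence is too limited to predict which mutants mislead, so every candidate needs imaging.

Question 3. What if she sees only dense membrane patches?

She should also image the pellet. If it lacks shells, recognizable particles require that region under her conditions.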